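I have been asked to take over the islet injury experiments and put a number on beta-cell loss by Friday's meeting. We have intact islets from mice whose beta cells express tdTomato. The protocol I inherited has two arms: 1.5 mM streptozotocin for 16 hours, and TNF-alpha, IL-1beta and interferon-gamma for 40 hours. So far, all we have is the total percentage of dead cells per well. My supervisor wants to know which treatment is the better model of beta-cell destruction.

Death in a treated islet can come from any of its cell types, whatever the agent's mechanism suggests. GLUT2 uptake tempts me to assume streptozotocin spares non-beta cells, but at 1.5 mM I should expect almost nothing to survive. The selective window is probably near 1 mM. The cytokines kill both populations too, so neither total measures beta-cell loss.

Those dose estimates are thinly supported, so I will run vehicle, 0.5, 1.0 and 1.5 mM, freshly dissolved, for 16 hours, and give the cytokines their own time-matched control. I will pool each supernatant with its trypsinized islets to keep the shed dead cells, add a bright viability dye and counting beads, and run flow cytometry.

Dying cells lose tdTomato, so I can only assign types to survivors. For each type, I will calculate its living percentage of all cells, dead included, and divide by the control value, checking recovery with the beads. I will recommend a condition only if beta survival drops and non-beta survival remains near one. If both drop, I go lower.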